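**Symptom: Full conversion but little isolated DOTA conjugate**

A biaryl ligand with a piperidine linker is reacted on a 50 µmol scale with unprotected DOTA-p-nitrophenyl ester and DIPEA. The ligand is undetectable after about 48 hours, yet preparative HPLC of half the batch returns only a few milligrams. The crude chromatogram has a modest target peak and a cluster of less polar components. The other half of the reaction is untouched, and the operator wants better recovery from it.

**Likely cause.** The less polar components may be conjugate whose chelator holds one, two or three p-nitrophenyl groups, probably as esters. Loss of the starting amine therefore does not show that the batch is ready. Immediate chromatography sends this material to waste, whereas heating turns it into the target.

**Remedy**

1. Confirm the assignment by LC-MS. Add 386.18 to the ligand's monoisotopic mass to obtain the product, then add 121.02 for each nitrophenyl group. For 2+ ions, look for steps of 60.5. If the series is missing, omit heating and look for another cause.
2. **Stir the remaining reaction mixture at 70 °C for 3 hours.** Do not concentrate it or add acid beforehand, as cleavage should be slower without base. Try a small portion first if the ligand's stability is unknown.
3. Cool a sample and reanalyze it. Success means that the cluster disappears as the target increases. Do not judge by free p-nitrophenol, which also comes from surplus reagent.
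4. If conversion is incomplete, extend the heating and sample every hour. Stop if breakdown products emerge. Adding a little water to a very dry reaction is plausible but unproven, so test it on a portion.
5. Cool, evaporate and purify on C18 using water/acetonitrile with 0.1% TFA. Locate p-nitrophenol at 317 nm.
6. Combine fractions of at least 95% purity that are free of adducts and metal complexes, and lyophilize them.

**Cautions.** Do not apply this treatment to antibodies or other ligands that warm base would damage. The time and temperature have not been optimized. How the adducts arise is uncertain, so check again with each reagent lot. The benefit depends on how much conjugate they hold, which crude UV areas will tend to overstate because nitrophenyl groups absorb. Comparing recovery from the two halves gives a direct check.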